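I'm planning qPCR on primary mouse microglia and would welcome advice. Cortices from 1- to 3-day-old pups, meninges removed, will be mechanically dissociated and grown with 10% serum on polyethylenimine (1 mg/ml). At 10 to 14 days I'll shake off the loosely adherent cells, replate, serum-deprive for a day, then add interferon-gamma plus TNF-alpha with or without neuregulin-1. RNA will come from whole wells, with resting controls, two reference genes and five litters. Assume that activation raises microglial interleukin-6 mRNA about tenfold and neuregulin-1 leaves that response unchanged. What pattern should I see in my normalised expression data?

Your microglia spend their first two weeks sitting loosely on a sheet of astrocytes, which grip each other and the polyethylenimine. As a rinsed coating, the polymer gives the cells little of the toxic exposure it would cause in solution. Shaking releases the microglia, which spend a short time suspended and then quickly reattach.

Some astrocytes could travel with them, and these can also make interleukin-6. However, shaking an intact, well-anchored layer typically carries over only a few percent. If astrocytes supplied roughly 5% of the resting transcript and did not respond, tenfold would become about 9.5-fold. To create a false neuregulin-1 effect, they would need to express far more interleukin-6 per cell than activated microglia and also respond strongly to neuregulin-1. That is unlikely, and Iba1 and GFAP staining of a spare well would document the purity.

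The microglia also feel the shaking, the new surface and the loss of serum. Transcripts induced by handling largely subside within hours, so after a day the cells should be reasonably quiet and still responsive to cytokines. Your resting controls share that history, and lysis in the well captures the response without another transfer.

You should therefore see normalised interleukin-6 at about 1 in resting cells, about 10 with interferon-gamma plus TNF-alpha, and about 10 with neuregulin-1 added. That is a fall in ΔCq of roughly 3.3 cycles in both activated groups. Litters will vary in induction, but the ratio with and without neuregulin-1 should centre on 1.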